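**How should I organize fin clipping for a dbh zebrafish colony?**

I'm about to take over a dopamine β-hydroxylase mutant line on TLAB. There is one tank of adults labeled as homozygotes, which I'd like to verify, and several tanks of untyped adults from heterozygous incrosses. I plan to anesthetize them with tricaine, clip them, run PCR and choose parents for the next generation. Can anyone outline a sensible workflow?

Adult dbh homozygotes often die after fin clipping under the standard 0.16 mg/ml tricaine, whereas they survive 0.08 mg/ml. They reach adulthood in normal numbers, so their development gives you no warning. This is practical experience rather than a measured dose response. Nobody knows the cause, and the two concentrations only roughly bracket what the fish tolerate.

1. Clip your labeled homozygotes at 0.08 mg/ml. Keep their time in the anesthetic short and handle them gently. You want a fish that doesn't react to the clip, then wakes and stays alive.

2. Treat your first untyped tank as a check of that dose. About a quarter will be homozygous, so use it from the very first fish. Whether it is enough for the siblings is still an open question, so make sure each animal is unresponsive before you cut.

3. Number the fish and log depth of anesthesia, exposure time, recovery and deaths before you have PCR results. Then add the genotypes and compare the groups.

4. If that goes well, begin with the half dose whenever a tank might contain homozygotes. Ordinary wild-type stocks can stay on 0.16 mg/ml.

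5. When you breed, track deaths by genotype during and shortly after mating, since there are anecdotes of homozygotes sometimes dying then too. If they die more often than siblings, first try carrying the line through heterozygotes. Where you must breed homozygotes, keep spares and handle them as little as possible. It hasn't been shown that these precautions help.

The anesthetic problem is known for one allele on your background, so check which allele you have. Don't assume that the half dose is safe for another allele or a longer procedure.

If fish are too lightly anesthetized, or the deaths fall mainly among homozygotes, clip no more until you have gone over the anesthetic and handling with your vet. If they go under properly and the homozygotes survive, make 0.08 mg/ml your clipping dose for this line.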